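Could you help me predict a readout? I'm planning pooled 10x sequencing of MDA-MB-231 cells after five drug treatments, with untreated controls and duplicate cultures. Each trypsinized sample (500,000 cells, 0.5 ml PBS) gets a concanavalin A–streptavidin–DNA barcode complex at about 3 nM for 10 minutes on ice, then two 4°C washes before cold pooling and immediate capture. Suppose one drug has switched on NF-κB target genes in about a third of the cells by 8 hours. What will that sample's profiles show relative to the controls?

The first thing I'd check is whether the label could create or mask the response, since concanavalin A can trigger inflammatory signalling in these cells. That generally takes several to tens of µg/mL for hours at 37°C. Your 3 nM is roughly 0.3 µg/mL of lectin, applied for ten minutes on ice, where transcription is nearly stopped. With cold handling and immediate capture, it has little opportunity to rewrite eight hours of accumulated mRNA. Trypsinization may add some FOS and JUN, but the controls share that.

Barcode exchange after pooling could also blur the comparison by misassigning cells. However, you are offering roughly two million complexes per cell, the lectin binds multivalently, and the washes remove most free label. Transferred barcode would have to rival a cell's own to change its assignment, which is unlikely during brief cold pooling.

You should therefore see a mixed population in both duplicates of that treatment. Roughly a third of the cells will show coordinated increases in NF-κB targets such as NFKBIA, TNFAIP3, CXCL8, CXCL1 and IL6, while the rest resemble controls for that programme, apart from any other drug effects. MDA-MB-231 cells already have appreciable basal NF-κB activity, so expect a high-scoring shoulder or subcluster above a nonzero baseline. Score the genes together, because individual transcripts drop out, and compare the fraction exceeding the control range. The sample average will understate the response: a fourfold rise in a third of the cells appears as only twofold overall.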